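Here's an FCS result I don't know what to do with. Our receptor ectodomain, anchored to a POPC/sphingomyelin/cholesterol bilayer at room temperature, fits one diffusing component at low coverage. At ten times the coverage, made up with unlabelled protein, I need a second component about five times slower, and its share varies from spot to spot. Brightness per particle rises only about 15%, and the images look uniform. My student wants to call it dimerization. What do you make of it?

I wouldn't call it dimerization yet. My bet is that the added protein is promoting or stabilizing ordered lipid domains below optical resolution. At room temperature, many POPC/sphingomyelin/cholesterol mixtures are near or within phase coexistence. Joining two anchors should slow diffusion about twofold at most, and a dimer equilibrium should be the same everywhere, whereas domains explain both the fivefold slowing and the variation.

The brightness doesn't settle it. With only one protein in ten labelled, complete dimerization would add only about 10%, so your 15% is compatible with dimers, but also with a few proteins sharing a domain, or with measurement error.

These are the possibilities, likeliest first:

1. The membrane reorganizes under the protein. Run FCS on a trace lipid dye with no, low and high unlabelled protein, at 15 to 20 spots each. If the lipid also develops a patchy slow component, the membrane is involved. Include a probe that enters ordered phases, since an excluded one can miss them. Warming to 40 to 45°C should reversibly shrink the slow fraction.

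2. The protein forms larger clusters or sticks at defects. This should persist on plain POPC or DOPC, often with bursts or initial bleaching in the intensity traces. Gel filter the unlabelled stock, since its aggregates would be nearly invisible, and block the bilayer.

3. Crowding hinders diffusion. This needs a substantial fraction of the surface covered and should affect all spots alike. A coverage series should show gradual slowing, and one anomalous component may fit as well as two normal ones.

I'd first repeat the high-coverage measurement on plain POPC with the same anchor and measured protein density. If the slow component disappears, it depends on the lipid mixture, and POPC is your cleaner system for testing association. Your student can then raise the labelled fraction at fixed total coverage: complete dimers should approach twice the monomer brightness at full labelling. Two-colour cross-correlation, lost with an interface mutant, would make the case convincing.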